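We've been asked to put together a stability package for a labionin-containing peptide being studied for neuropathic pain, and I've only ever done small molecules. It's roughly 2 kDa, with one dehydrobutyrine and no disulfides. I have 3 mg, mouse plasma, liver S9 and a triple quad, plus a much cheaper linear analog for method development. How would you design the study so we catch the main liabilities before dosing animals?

I'd test four liabilities: proteolysis outside the rings, thiol addition to dehydrobutyrine, thioether oxidation, and losses through adsorption or precipitation. At 1 µM (2 µg/mL), incubations use very little, so budget 1 mg for assays, 1 mg for formulation and 1 mg in reserve.

Use the linear analog to develop extraction and chromatography, then confirm recovery and tune on the real peptide, since rings fragment poorly. Start with the 2+ and 3+ ions, low-binding plastic, and precipitation with three volumes of 1:1 acetonitrile/methanol containing 1% formic acid and an internal standard. Compare spikes before and after extraction, because peptides can coprecipitate with protein.

Run plasma in triplicate at 37 °C, sampling at 0, 15, 30, 60, 120 and 240 minutes and 24 hours. Choose heparin plasma, since EDTA inhibits metalloproteases. Run S9 at 1 mg/mL for two hours with and without NADPH. Include buffer and heat-inactivated controls, the analog as a likely protease substrate, and verapamil to confirm S9 activity.

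Separately, incubate with 5 mM glutathione at pH 7.4, sampling at 1, 5 and 24 hours (watch for +307 Da), and with 0.03% hydrogen peroxide for a few hours (+16 Da). Do these first, so you can use the products to set up transitions. Use the real peptide here, even if the analog contains dehydrobutyrine. That residue reacts sluggishly with thiols in a linear chain but can be much more reactive inside a labionin ring, next to the central residue, so a clean result with the analog could hide the liability.

Check the dosing solution at its intended concentration over 24 hours, assaying after centrifugation, and put spiked plasma through three freeze-thaw cycles.

Loss prevented by heating suggests proteolysis, NADPH dependence suggests oxidation, and loss in buffer without products suggests adsorption. Plasma loss without products may be covalent albumin binding, especially if the glutathione adduct forms readily. Repeat any unstable condition at 10 µM in full scan, remembering that cleavage within a ring adds 18 Da without releasing a fragment.

I'd proceed with a plasma half-life comfortably covering your efficacy window and formulation recovery above 90%. Start with a small pharmacokinetic pilot including urine, because these assays miss renal clearance, which may dominate at 2 kDa.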